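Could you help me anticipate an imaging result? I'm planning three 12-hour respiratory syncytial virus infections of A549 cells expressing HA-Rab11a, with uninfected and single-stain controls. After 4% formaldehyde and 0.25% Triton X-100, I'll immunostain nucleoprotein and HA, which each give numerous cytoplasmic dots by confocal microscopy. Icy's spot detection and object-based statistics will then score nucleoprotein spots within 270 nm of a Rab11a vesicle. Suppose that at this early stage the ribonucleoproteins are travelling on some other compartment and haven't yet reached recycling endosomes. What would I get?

Icy's object-based statistics compare the observed number of neighbouring spots with the number expected if they were randomly placed within your region of interest. That expectation rises with vesicle density.

Chance proximity will certainly occur. A 270 nm radius covers about 0.23 µm², so at an illustrative 0.5 to 1 Rab11a vesicles per µm², roughly 10–20% of unrelated nucleoprotein spots would have a neighbour in a single section. But this is the background that the statistics account for, so abundance alone won't produce a significant association. Use each cell's cytoplasm as the region, excluding the nucleus and large inclusion bodies, so that the expectation reflects the space available to the spots.

If the ribonucleoproteins are on a separate compartment, you should therefore see mostly distinct dots, with occasional overlaps and a raw proximity score close to the random expectation. The chance-corrected colocalisation should be near zero, with no consistent significant excess across the three infections. Report the observed and expected fractions together, which will show that there is no detectable association with Rab11a at 12 hours.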